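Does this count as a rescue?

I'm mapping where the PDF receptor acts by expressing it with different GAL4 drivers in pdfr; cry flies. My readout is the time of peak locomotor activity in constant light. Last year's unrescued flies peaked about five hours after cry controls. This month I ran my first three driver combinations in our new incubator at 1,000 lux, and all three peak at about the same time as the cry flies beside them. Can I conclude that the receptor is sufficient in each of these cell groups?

Run the rescue lines, unrescued pdfr; cry flies and cry controls together at roughly 30, 300 and 1,000 lux before concluding anything. Without CRY, flies still see light, and losing PDF signaling makes their phase sensitive to its intensity. The receptor double mutant can be hours late in dim light yet match controls in bright light. With the peptide missing, the direction can even reverse. Your drivers could therefore be doing nothing, and the cry controls would give no warning because they barely move.

1. Use about 30 flies per genotype per level, including driver-only and UAS-only flies in the double-mutant background. Match entrainment and temperature. Measure light at the tubes, and note lamp type and, if possible, irradiance, since equal lux from different lamps need not be equivalent.
2. Record nine days, but get each fly's phase from the peak of a cosine fitted on day two. Unrescued rhythms fade after four or five cycles, which makes long regressions unreliable.
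3. Report period and rhythmicity for every group. Expect over half of the unrescued flies to score arrhythmic across days three to nine. Their periods run about two hours short, so even day two includes drift.
4. At each level, subtract the cry circular mean from each line's circular mean and wrap with ((difference + 12) mod 24) − 12. Bootstrap flies to test whether the differences change with intensity. Add intermediate levels if a jump nears twelve hours.
5. Do the series again, as runs can disagree by two or three hours.

A convincing rescue stays near the cry controls across the range, including wherever the unrescued flies depart from them. That would establish rescue of behavior. To say the clock was restored, also measure PER amplitude and nuclear versus cytoplasmic localization in the fifth small ventral lateral neuron and the CRY-positive dorsal lateral neurons.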